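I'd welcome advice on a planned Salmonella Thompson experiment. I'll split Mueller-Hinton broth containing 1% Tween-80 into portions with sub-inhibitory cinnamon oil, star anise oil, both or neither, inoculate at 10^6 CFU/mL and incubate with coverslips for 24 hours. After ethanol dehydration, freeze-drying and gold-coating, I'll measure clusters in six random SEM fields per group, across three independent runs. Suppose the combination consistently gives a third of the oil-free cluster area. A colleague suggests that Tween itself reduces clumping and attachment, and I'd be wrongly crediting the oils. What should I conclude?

Your colleague is right that Tween-80 can reduce attachment and clumping, but you are splitting one Tween-containing broth, so the oil-free group gets the same 1%. Its direct effect is already in your baseline. To explain a threefold difference, the oils would have to greatly increase its activity, and that would still be an effect of adding the oils. If anything, Tween micelles are likely to sequester some oil and weaken its action.

If the result did mislead you despite that control, I would look first at SEM preparation. Solvent exchanges could strip loosely held cells, and the final images wouldn't show what had been lost. However, all groups receive the same handling, so this would require much greater loss from the treated coverslips, which would itself suggest weaker attachment. Shrinkage during drying should be similar across groups and is unlikely to create a threefold gap.

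The other possibility is that two individually sub-inhibitory doses slow growth when combined. That would change the explanation for the smaller clusters, although the reduction would still be due to the oils. Viable counts at 24 hours would tell you whether you can claim an effect independent of growth.

You should conclude that the oil combination reduces surface-associated cluster area by about two thirds relative to the matched control, in Mueller-Hinton broth with 1% Tween-80. Tween alone does not explain that difference. Use your single-oil groups to judge what each contributes, since this comparison by itself doesn't establish synergy.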